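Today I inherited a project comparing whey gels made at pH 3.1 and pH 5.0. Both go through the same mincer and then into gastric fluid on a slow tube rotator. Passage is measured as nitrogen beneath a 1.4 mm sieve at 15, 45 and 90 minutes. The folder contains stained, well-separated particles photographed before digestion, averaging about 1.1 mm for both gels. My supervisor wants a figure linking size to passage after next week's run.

The pairing of an acidic whey gel with a slow rotator stands out. That mince tends to stick together, and such mild mixing may leave lumps big enough to sit on the sieve while the pH 5 crumbs wash through. Matching pictures of separated, undigested particles would conceal the whole difference.

My priority is to see the digest as the sieve receives it. I will run two tubes per time point, one for sieving and one to ease into a broad dish and photograph at once, without water, stain or brushing. Anything that slides as a unit when I tilt the dish counts as one object, so watershed stays off. I will convert areas to diameters with 2√(area/π) and plot the percentage of area above 1.4 mm.

Only then will I dilute and take a second picture. The case for clumping rests mostly on visual observation, so I want my own check. I will photograph the retained material before rinsing and see whether it disperses into pieces smaller than the holes.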